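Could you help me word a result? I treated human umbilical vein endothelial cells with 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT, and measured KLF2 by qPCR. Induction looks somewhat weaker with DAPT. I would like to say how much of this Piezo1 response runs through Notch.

Hold off on assigning a share. At 10 µM, DAPT can cut Yoda1-evoked endothelial calcium entry by roughly 30%, so weaker induction need not involve Notch or γ-secretase. That estimate rests on little evidence, so check your cells. Record fura-2 responses with and without DAPT, matching your doses and timing, and compare the baseline-subtracted areas.

Then repeat both assays with 5 µM GI254023X, an ADAM10 inhibitor that can suppress Notch1 cleavage without detectably altering entry. If KLF2 induction falls while calcium holds, you have support for the pathway.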